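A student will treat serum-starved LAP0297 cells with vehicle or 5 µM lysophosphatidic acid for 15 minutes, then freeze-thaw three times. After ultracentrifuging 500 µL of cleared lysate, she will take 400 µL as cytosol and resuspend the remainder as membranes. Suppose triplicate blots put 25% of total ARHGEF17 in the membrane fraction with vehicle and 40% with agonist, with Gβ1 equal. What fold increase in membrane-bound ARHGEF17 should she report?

Dividing 40% by 25% gives 1.6-fold, provided the membrane fraction contains only membrane-bound protein. Equal Gβ1 supports equal membrane recovery, but cannot reveal soluble protein carried along with the membranes.

That carryover is built into this procedure. Removing 400 µL from 500 µL leaves 100 µL, nearly all of it supernatant because the pellet is tiny. The membrane fraction therefore contains about 20% of the soluble ARHGEF17. Carryover of a percent or two would matter little, but this amount accounts for most of the vehicle signal, and it would reproduce faithfully across triplicates.

If m is the truly bound share, the measured share is m + 0.20(1 − m). With vehicle, m is (0.25 − 0.20)/0.80, or 6.25%. With agonist, it is (0.40 − 0.20)/0.80, or 25%.

The best estimate is therefore about a fourfold increase, reported as corrected for carryover, while 1.6-fold would substantially understate recruitment. The figure is rough because the vehicle value is a small difference between similar numbers. For a firm value, she should remove all the supernatant, rinse and respin the pellet, and blot a soluble marker such as lactate dehydrogenase to measure any remaining cytosol.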